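A fluorescent marker in a plasmid mixture is meant to identify cells expressing the whole set. With three or more plasmids, many marked cells fail to express them all, for unknown reasons, so output per fully expressing cell is understated.

A tracer injected into lower brain regions is meant to identify the mouse cortical neurons projecting there. Small injections miss the earliest-born group, and assigning unlabelled cells to another class can reverse the apparent birth order.

The mechanisms need not be related, but both methods get credit for cells they haven't covered.

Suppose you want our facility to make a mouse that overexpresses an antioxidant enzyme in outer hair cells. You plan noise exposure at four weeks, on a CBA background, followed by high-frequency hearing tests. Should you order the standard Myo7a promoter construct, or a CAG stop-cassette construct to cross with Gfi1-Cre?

The first option takes coverage on trust, and cells left untouched dilute any effect. The promoter is your marker or tracer, and basal outer hair cells, which serve high frequencies, are the overlooked group. A useful enzyme could appear worthless.

This promoter is known to track only the canonical Myo7a isoform: strong in inner hair cells, weak in apical outer hair cells, essentially off in basal ones. Their MYO7A probably arises from another start site, so extra founders are unlikely to help. Order CAG, a loxP-flanked stop, your coding sequence and polyA, in that order. Include Cre-only controls, and at four weeks score expression in inner and outer hair cells separately in each turn.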